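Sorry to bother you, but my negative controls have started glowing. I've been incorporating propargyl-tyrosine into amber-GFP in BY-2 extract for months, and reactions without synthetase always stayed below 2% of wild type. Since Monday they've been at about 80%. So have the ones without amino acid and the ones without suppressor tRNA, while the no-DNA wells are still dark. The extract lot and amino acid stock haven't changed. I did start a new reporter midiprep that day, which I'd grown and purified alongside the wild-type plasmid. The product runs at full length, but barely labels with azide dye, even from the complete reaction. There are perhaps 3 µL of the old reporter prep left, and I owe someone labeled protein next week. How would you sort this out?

Your new reporter midiprep is almost certainly wild-type plasmid, or contains a lot of it. GFP without the amber codon needs no synthetase, tRNA or propargyl-tyrosine, runs at full length and has no alkyne to label. At 80% of wild type, a swapped tube or culture is likeliest, followed by heavy cross-contamination. A clone with a mutated amber codon is a distant third, and the fix is the same.

1. Protect the old prep first. Transform 0.5 µL into a cloning strain today, or streak a glycerol stock if you have one from before the problem.

2. Use about 1 µL to compare old and new preps in small reactions without synthetase, at matched DNA concentrations, with a wild-type control. If the old one is dark and the new one glows, you have your answer. If there isn't enough DNA, wait for the minipreps.

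3. Sequence the new reporter and the wild-type prep made beside it. A clean wild-type codon at the amber site suggests a swap, mixed peaks mean contamination, and a different sense codon means mutation. If the tubes were simply swapped, your reporter may be in the one marked wild type.

4. Tomorrow, pick three or four colonies for minipreps and start midiprep cultures from the same clones to save time. Use fresh buffers and columns, with no wild-type culture alongside. Confirm the TAG by sequencing and make a glycerol stock.

5. Before scaling up, check that background is below 2% again and that a small complete reaction labels with azide dye. Sanger sequencing can miss a few percent of wild type, so this is the test to trust.

You should have good DNA in three or four days, leaving time for expression and labeling next week. If transformation fails, amplify the expression cassette from a trace of the old prep and reclone it. In the unlikely event that the old prep also glows, sequence it and retest with fresh shared reagents. Don't send any protein made since Monday, as most of it can't be labeled.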